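Within a few hours, most fly larvae leave yeast mixed with Erwinia bacteria, provided that it rests on nutrient agar. On plain agarose they stay put. The bacteria remain alive, but probably cannot make their repellent without fresh nutrients.

Isolated mouse muscle offers another case. Stretch activates its growth signals in a glucose and amino acid buffer, but protein synthesis increases detectably only in complete medium, possibly owing to additional nutrients. In both systems, signs of life persist while an inadequate medium may be holding back production.

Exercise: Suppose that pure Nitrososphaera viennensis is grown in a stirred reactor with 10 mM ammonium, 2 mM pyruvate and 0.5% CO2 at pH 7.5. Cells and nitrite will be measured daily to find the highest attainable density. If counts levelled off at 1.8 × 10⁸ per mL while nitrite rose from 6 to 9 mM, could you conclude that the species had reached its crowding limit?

Solution: The design tests an organism's capacity in just one recipe. Any ingredient in short supply will then impose a limit that looks inborn. Continuing oxidation corresponds to the surviving bacteria and the muscle's signalling, while cell division corresponds to the missing repellent and protein. The proposed conclusion would understate what the species can do, and nitrite alone would have concealed the plateau and overstated the cells by half.

The parallels cannot identify the ingredient. It is probably pyruvate, which is needed here to scavenge peroxide and is consumed as ammonia is oxidized, even though carbon comes from CO2. Supply at least one mole for every two of ammonium, including any feeds. This is a working recipe, as the exact minimum is unknown. Repeat the run with 5 mM pyruvate and keep counting to the end. If shortage caused the plateau, density should pass it and approach 3 × 10⁸ per mL.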